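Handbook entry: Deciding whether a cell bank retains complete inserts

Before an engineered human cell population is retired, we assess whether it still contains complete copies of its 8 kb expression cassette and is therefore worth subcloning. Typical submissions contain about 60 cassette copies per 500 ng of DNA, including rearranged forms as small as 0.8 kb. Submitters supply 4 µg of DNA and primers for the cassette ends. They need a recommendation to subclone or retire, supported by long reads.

1. Start six reactions, since only recurrence between reactions demonstrates multiple original copies. Pre-amplify 500 ng each for six cycles and purify with 1.0× beads.
2. Label both ends with unique molecular identifiers and universal tails in two cycles, then purify at 0.9×. Labels allow accurate consensuses.
3. Amplify without size fractionation. Multiplying assumed per-cycle advantages predicts that complete cassettes will vanish, but short, purified rounds generally retain them.
4. Perform four ten-cycle LongAmp rounds with ten-minute extensions at 65°C. After each, purify at 1.0× and elute in 30 µl, using 10 µl to start the next in fresh mix. The decision depends on this step delivering enough full-length DNA.
5. Aim for 15 reads per identifier pair, reject chimeras, and collapse similarly sized sequences above 99.5% identity to avoid counting duplicates.
6. Recommend subcloning when intact sequences recur. Do not report their share as unbiased, because recovery can depend on length and identical copies merge.
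7. Before retiring a bank, check by limiting dilution. Nearly nine in ten copies go unseen, and validation of this workflow is narrow.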